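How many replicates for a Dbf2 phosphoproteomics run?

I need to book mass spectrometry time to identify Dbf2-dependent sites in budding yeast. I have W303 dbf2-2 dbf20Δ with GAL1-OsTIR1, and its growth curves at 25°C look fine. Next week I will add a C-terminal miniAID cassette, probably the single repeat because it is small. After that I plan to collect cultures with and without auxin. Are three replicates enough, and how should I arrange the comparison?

Three independent cultures per condition is a reasonable start, but hold the booking, because that transformation should give you no correct clones. Dbf2-2 is already weakened and has no Dbf20 to back it up. A C-terminal miniAID tag makes the strain inviable before anything is induced, and one repeat is lethal just as three are. Any colonies would be suspect for mistargeting or suppressors.

You need to relieve the downstream requirement first.

1. Cross or integrate CDC14-TAB6-1 into your strain and sequence it. Dbf2 helps free Cdc14 from the nucleolus, and this dominant allele loosens the anchoring enough for tagged cells to grow well.
2. Transform with 3×miniAID-kanMX, the version known to stop proliferating on induction despite the bypass. Select on YPD plus G418 at 25°C, and check that recombination kept the temperature-sensitive mutations.
3. Spot the clones beside their untagged parent at 30°C. Use YPD, 2% raffinose plus 1% galactose, and that same medium with 0.1–0.25 mM indoleacetic acid. Only tagged cells on galactose plus auxin should fail.
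4. Freeze independent clones, noting the full genotype and whether wild-type CDC14 is still present.
5. Blot a depletion time course at your working temperature and choose the harvest from it. An empty spot on a plate does not show that the protein is gone. If you also want to heat the cells, pilot that combination.

For the mass spectrometry, compare tagged cells with the untagged CDC14-TAB6-1 parent, giving both the same sugar, auxin and temperature. Cdc14 is a phosphatase, so a control lacking the bypass could make its effects look like Dbf2-dependent sites.

Match cell-cycle stage as well. Depleted cells can split their septin rings and rebud at 30°C, so check budding, DNA content and lysis in each culture before you submit it.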